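Agreement among replicates says nothing about whatever was held constant across them.

In vaccine testing, antibodies from one batch of rabbits can be consistently more potent than those from another batch given the same vaccine. Nobody knows why. Assaying the stored sera again confirms the old figure, so a batch difference can pass for a difference between vaccines.

In membrane research, fusion between two populations of vesicles is followed with fluorescent probes. Replicates agree, but exchanging which population carries which probe can turn a strong signal into a weak one, possibly in part because dye moves without fusion.

The mechanisms need not be related. Each dependence appears only when the fixed element is changed.

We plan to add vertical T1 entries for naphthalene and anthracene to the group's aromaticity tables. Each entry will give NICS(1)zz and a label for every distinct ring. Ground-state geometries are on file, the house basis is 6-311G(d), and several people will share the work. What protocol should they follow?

Here the wavefunction method corresponds to the rabbit batch or probe arrangement, and colleagues rerunning one input correspond to replicates. Unlike a new batch of animals, however, a rerun returns the same error, and its direction is known. For undetermined reasons, UB3LYP-GIAO gives values about 10–30 ppm more positive than full π-space CASSCF in these triplets, however clean ⟨S²⟩ looks. Our tables would wrongly list anthracene's outer rings as antiaromatic.

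1. Use state-optimised CASSCF-GIAO, with ten electrons in ten orbitals for naphthalene and fourteen in fourteen for anthracene.
2. Identify T1 by symmetry and dominant configurations.
3. Record −σzz, orbital contribution only, 1 Å above each ring centre. Enter values within a few ppm of zero as nonaromatic.
4. If CASSCF is unaffordable, run UB3LYP and UHF, which tends to err in the opposite direction, with the same geometry and basis.
5. Accept matching labels. If modest values straddle zero, enter both, marked "probably nonaromatic".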